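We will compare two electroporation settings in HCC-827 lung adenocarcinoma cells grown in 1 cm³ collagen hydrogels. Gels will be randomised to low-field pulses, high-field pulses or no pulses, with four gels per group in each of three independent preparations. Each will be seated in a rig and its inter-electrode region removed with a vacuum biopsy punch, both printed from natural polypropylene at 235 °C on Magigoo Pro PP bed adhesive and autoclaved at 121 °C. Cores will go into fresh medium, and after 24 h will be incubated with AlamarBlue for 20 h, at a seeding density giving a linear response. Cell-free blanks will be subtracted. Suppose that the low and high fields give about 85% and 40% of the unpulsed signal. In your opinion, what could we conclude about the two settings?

The obvious reading is that both settings reduce the viable cell population, the low field slightly and the high field substantially. With a linear assay and blanks subtracted, the losses in metabolic activity are about 15% and 60%.

Could the printed parts be harming the cells, through contact or through traces of bed adhesive? To distort the comparison, they would have to affect pulsed gels differently from unpulsed ones, because every gel meets the same rig and punch, and any shared proportional loss divides out. Permeabilised cells can be more sensitive to contaminants, but that would still require a meaningful dose. Natural polypropylene is the usual material of culture tubes and pipette tips, it tolerates autoclaving, and 235 °C is an ordinary processing temperature. Any adhesive residue would lie mainly on the face that touched the print bed, contact is brief, and the cores then go into fresh medium. This is not a credible source of a 45-point gap.

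The straightforward reading therefore holds. Provided that the three preparations agree, with each treated as an independent replicate, the high field is clearly the more damaging setting, leaving roughly half as much viable-cell signal as the low field over the period from 24 to 44 h. The low field largely spares the cells, and whether its 15% drop is distinguishable from zero depends on the scatter. For ablation, the high field is the more effective of the two.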